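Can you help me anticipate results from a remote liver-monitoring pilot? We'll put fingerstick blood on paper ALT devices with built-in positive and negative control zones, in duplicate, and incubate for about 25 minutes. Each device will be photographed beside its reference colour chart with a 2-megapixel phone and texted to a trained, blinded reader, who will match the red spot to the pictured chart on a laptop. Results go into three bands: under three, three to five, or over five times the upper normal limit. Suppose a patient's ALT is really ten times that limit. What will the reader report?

The reader should report the top band, over five times the upper normal limit, for both devices, provided their control zones show valid runs.

Taking the upper limit as roughly 40 U/L, your patient is at about 400 U/L, and the boundary for the top band is about 200 U/L. That much enzyme should produce a strong red spot after 25 minutes. The colour may be approaching its plateau, which would make an exact value hard to estimate, but it will still match the high end of the chart.

It is reasonable to wonder whether the phone, the texting or the laptop could shift the colour enough to change the reading. To do so, they would have to make the spot look like half its true activity or less relative to the chart. Because the spot and chart are in the same photograph, they go through the same exposure, white balance, compression and display, so those shifts largely cancel when the reader compares them. Two megapixels is also ample for judging the colour of a spot a few millimetres across in a close photograph. The small errors that remain could move a sample lying near the threefold or fivefold boundary into a neighbouring band, but they are very unlikely to move one at tenfold.

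You can expect this patient to be flagged as markedly elevated and referred for prompt clinical review.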